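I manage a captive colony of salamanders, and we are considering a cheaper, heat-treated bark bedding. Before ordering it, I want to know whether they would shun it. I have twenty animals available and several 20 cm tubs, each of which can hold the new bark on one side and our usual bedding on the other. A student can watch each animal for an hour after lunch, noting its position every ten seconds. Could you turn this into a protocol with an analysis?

The most important change is to replace the watched hour with about 24 hours of time-lapse photographs. A salamander may spend that hour wherever you put it, and dislike of bedding may show mainly in where it eventually settles. You could get roughly 50% for a bark they largely shun, with a confidence interval that gives no warning because it describes only the hour observed.

1. Test all twenty animals individually, since preferences can vary widely. Match moisture, depth and temperature between the halves, and alternate which side holds the new bark.

2. Photograph through a whole day and night, using infrared in darkness. Have the student score one image every 15 minutes. That is 96 positions per animal instead of 360, and they cover the period you care about. Sparse scoring usually changes the average very little, although it can cost you a borderline effect.

3. Ignore positions in a central strip 2.5 cm wide. Calculate each animal's occupancy as 100 × new-bark positions / (new-bark positions + usual-bedding positions).

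4. Compare the twenty values with 50% using a Wilcoxon signed-rank test. If you try several beddings, control the false discovery rate across them.

5. Confirm that the animals visited both halves, and graph occupancy hour by hour and cumulatively. Extend the recording if the cumulative line is still moving. This check matters because the full-day recommendation comes from one toad species on sprayed sand, and salamanders may take longer.

6. If you also obtain continuous tracks, divide the distance travelled on each bedding by the time spent there. More movement per hour on the new bark would fit reluctance to rest on it, though it would not be separate proof.

Base the order on the full-day result. If only the lunchtime hour proves possible and it shows no preference, treat the question as still open.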